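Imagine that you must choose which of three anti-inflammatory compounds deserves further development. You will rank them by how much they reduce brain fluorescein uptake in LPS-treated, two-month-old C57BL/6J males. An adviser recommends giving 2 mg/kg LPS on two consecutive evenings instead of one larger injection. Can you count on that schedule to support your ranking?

You can expect leak, but labs' results differ, so pilot it before ranking anything. The schedule produces cortical, hippocampal and cerebellar leak, and sparse evidence suggests few deaths. One injection may leave little leak to reduce at 3 mg/kg, or kill mice at 5 mg/kg.

Under approved humane endpoints, compare it with a single 4 mg/kg dose, injecting intraperitoneally an hour after lights-off with matched vehicle controls. Measure survival and uptake 24 hours after dosing ends. If one injection gives clear, survivable leak, use it. If only the repeated schedule does, rank your compounds with that.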